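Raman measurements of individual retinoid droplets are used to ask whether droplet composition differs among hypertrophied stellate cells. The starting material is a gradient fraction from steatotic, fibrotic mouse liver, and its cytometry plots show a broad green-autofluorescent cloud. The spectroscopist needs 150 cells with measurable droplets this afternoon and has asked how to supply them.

1. Put side scatter on a linear axis, ideally using the 561 nm laser, to spread out the medium and high bands.
2. Test-sort and inspect both under the microscope. The highest-scattering green cells are mostly opaque and lack discrete droplets to measure, despite their brightness.
3. Cap scatter where opaque cells take over, and collect the medium band.
4. Budget 300–450 events, then divide by your measured recovery, because only around half will be intact and this varies considerably.
5. Record spectra today from cells with distinct droplets, since opaque cells become more common in culture.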